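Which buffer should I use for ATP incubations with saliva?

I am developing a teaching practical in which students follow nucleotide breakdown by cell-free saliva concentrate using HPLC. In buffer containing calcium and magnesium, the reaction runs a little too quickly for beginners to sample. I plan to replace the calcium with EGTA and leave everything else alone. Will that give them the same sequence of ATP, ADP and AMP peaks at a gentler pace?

Test the proposed buffer on ATP and ADP in separate tubes before adopting it. Your concentrate probably contains several enzymes, and their steps need not slow together. Although NTPDases work with either calcium or magnesium, soluble bladder enzymes given magnesium and EGTA can destroy ATP more quickly while leaving ADP untouched. Results differ among labs, and saliva needs its own check.

Wash equal portions into buffer containing either 1.8 mM Ca²⁺ and 1.2 mM Mg²⁺, or 1.2 mM Mg²⁺ and 5 mM EGTA. Split each between 2 µM etheno-ATP and 2 µM etheno-ADP, and include blanks without saliva. Follow them at 37°C for an hour, taking early samples two minutes apart into cold pH 4 buffer. From fluorescence HPLC, graph each compound as 100 × its amount / all etheno-purines.

Faster ATP loss together with a flat ADP-only curve means your students would mostly watch ADP pile up. Seeing AMP in the ATP tube cannot exclude this, as ENPP enzymes produce it directly. To slow everything together, try diluting the concentrate.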